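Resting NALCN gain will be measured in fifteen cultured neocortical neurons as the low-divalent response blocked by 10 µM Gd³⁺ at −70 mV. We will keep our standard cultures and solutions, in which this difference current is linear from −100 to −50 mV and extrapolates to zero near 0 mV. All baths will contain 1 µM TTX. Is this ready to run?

**Review**

The familiar objection, that low divalents shift sodium window current toward rest, is answered by the TTX. I also considered the reliance on one blocker, which misleads when a second sensitive process contributes to the signal. Neocortical neurons can apparently gain a voltage-dependent, Gd³⁺-sensitive outward current in low divalents, masking NALCN at rest and forcing an uncertain extrapolation from −100 mV.

Such a current would bend the current–voltage relation and drag its reversal well negative. Under the proposed conditions, the relation is straight and points to NALCN's own reversal potential, so extrapolating would simply return the same number. Direct measurement at −70 mV is adequate, and I recommend proceeding as written.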